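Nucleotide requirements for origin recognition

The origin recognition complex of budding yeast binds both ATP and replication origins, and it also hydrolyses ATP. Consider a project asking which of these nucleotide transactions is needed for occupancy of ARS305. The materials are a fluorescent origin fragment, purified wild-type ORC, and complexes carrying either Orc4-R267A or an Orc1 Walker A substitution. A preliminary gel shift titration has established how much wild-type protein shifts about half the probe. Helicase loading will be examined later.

The central comparison is wild-type ORC with ATP against the same preparation with ATPγS, which suppresses hydrolysis while supporting similar binding.

Orc4-R267A seems a natural choice because it cannot hydrolyse ATP and gives normal footprints in mild buffer. In gel shifts at 150 mM KCl and 0.3 mg/ml competitor, however, it lacks the roughly sevenfold ATP stimulation of wild type. Relying on it overstates the importance of hydrolysis. Use the following procedure.

1. Prepare mixtures containing ATP, ATPγS or no nucleotide. Treat the last with apyrase before adding protein.
2. Add wild type or R267A at the same subsaturating concentration. Include the Walker A complex and a probe whose ORC site is disrupted. Check ATPγS turnover during long incubations, since it is slowly hydrolysed.
3. Measure the single-ORC band and free probe. Calculate the bound fraction as shifted/(shifted + free), and normalise to wild type with ATP on that gel.
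4. For each protein, divide binding with ATP by binding without it. A ratio close to one means that stimulation is lost.
5. Compare the two ways of blocking hydrolysis. A defect present in R267A but absent from wild type with ATPγS should not be assigned to hydrolysis.
6. When moving to helicase loading, titrate ORC and salt, including 250–350 mM potassium glutamate. Expect the mutant to do worst at high salt, although it can outperform the Walker A complex. Successful loading does not prove normal binding, because crowded DNA on beads may offset weak affinity.

The binding evidence rests on one origin, so these controls must establish the behaviour at yours. Salt and competitor probably explain the normal footprints, but assay format may contribute. The mutant may still serve in mild buffer after validation. Equal occupancy with the two nucleotides does not imply equal dissociation rates. Once Cdc6 or Mcm2–7 is present, ATPγS inhibits their hydrolysis too and cannot isolate the role of ORC.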